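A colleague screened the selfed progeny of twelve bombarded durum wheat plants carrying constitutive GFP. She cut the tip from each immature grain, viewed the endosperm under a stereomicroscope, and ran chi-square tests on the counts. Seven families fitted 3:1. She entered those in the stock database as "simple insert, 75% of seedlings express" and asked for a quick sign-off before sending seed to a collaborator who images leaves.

Before anything ships, germinate embryos from individually scored grains of every family, dark grains included, and compare each seedling with its own endosperm. The database describes seedlings that nobody has examined.

After bombardment, a constitutive reporter can shine in endosperm and stay dark in the embryo. The shortfall averages around a tenth, but it can be total in an individual event, and a tidy endosperm ratio does not rule it out. That average is poorly established across cultivars and constructs, so she needs her own counts.

She should record four classes: both positive (a), endosperm only (b), embryo only (c), and both negative (d). A packet of N positive grains should then yield N × a/(a+b) expressing seedlings, assuming they germinate. The chi-square tests should be repeated on the seedling counts.

The words "simple insert" should also go, because several copies can segregate as one expressing locus. PCR will show which dark seedlings are silent carriers. The collaborator should receive several events, select on leaf fluorescence, and recheck the following generation.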